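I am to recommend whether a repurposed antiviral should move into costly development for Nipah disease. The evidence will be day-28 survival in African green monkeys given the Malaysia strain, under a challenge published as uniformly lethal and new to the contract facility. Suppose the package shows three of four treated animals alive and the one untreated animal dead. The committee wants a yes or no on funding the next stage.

My recommendation depends on how many of those monkeys would have lived anyway. I can't enter zero, because some untreated African green monkeys survive this strain. They have confirmed infection, make antibodies and are alive a month later, though with inflamed brains.

If I take 50% survival as a planning case, an inert drug leaves at least three of four alive with probability 5/16, and the control dies on a coin toss. Such a package could easily come from a drug that does nothing. Here is what I need to do.

First, I'll trace the lethality claim and count only untreated animals tested near these conditions. With n deaths and no survivors, the one-sided 95% upper bound on survival is 1 − 0.05^(1/n). The claim may rest on one comparable monkey, which allows survival up to 95%.

Second, I'll confirm what the facility has seen for itself. Many recent untreated animals consistently dying there would justify a small control group, but a newly adopted challenge won't have that history.

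Third, I'll compare the two groups directly. Fisher's exact test on three of four against none of one gives p = 0.4. That would leave the antiviral unproven, which is no reason to declare it useless.

Fourth, I'll outline a trial with randomized concurrent controls, confirmed infection, and matching euthanasia rules and follow-up. Six per group is a suggested floor that hasn't been tested, and it usually misses even complete protection when half the controls live. I'll therefore set the numbers by calculating power across plausible untreated survival rates. The trial's own controls will supply the baseline, sparing monkeys a separate lethality study.

If the package looks as supposed, I'll advise holding the development money and funding that comparison first.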